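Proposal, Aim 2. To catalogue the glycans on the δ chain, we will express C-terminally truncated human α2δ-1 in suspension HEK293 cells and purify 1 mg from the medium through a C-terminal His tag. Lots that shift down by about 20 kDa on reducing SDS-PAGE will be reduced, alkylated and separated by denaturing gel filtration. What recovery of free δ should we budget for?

Review. The supply of material for this aim is forecast from an indirect sign, the movement of a band. Electrophoresis responds to shape and detergent binding as well as chain length, so a band can move after chemical treatment without any fragment having been produced. A yield calculated from that movement may then be far too high.

The authors evidently expect one free δ from each molecule in the shifted band. Wherever the backbone is unbroken, however, δ will elute with α2, and the milligram could be spent on an almost empty fraction.

They should budget for little free δ. Truncated α2δ-1 secreted by these cells can be predominantly uncleaved and still pass their 20 kDa criterion. The shift has no established explanation and cannot certify processing. I ask for two tests on a pilot lot. One is an anti-His blot, to see whether the tag remains in the reduced main band or moves to about 25 kDa. The other is linear-mode MALDI-TOF of desalted protein before and after reduction (10 mM DTT, overnight, 4 °C). Neither gives a precise cleaved fraction, but if the main species keeps its tag and its mass, the aim should be redesigned before scale-up.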